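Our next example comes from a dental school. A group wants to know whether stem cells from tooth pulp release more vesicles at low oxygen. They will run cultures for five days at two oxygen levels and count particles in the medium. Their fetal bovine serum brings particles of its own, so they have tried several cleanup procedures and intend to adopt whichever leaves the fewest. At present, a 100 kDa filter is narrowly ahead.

Ask what else that filter takes. Nearly nine tenths of the protein goes, growth factors included. Both cultures might stall, obscuring any oxygen effect, and a viability stain could miss it. Doubling the serum to 10% is no dependable rescue.

So measure protein too, and divide the percentage of particles removed by the percentage of protein lost. Expect around one for ultrafiltration and around two for precipitation with polyethylene glycol, or PEG, which is where you should start.

Bring the serum to 10% PEG 6000 by adding 10 mL of sterile 50% w/v stock to 40 mL. After a night at 4°C, give it half an hour at 1,500 × g. Keep the liquid, filter-sterilize it, and feed it at 5%.

This recipe has had little independent testing, and we don't know how residual PEG affects vesicle release. Therefore, run five-day growth curves beside untreated serum at the equivalent 4%. Then, at each oxygen level, subtract the particles in a cell-free flask handled identically.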